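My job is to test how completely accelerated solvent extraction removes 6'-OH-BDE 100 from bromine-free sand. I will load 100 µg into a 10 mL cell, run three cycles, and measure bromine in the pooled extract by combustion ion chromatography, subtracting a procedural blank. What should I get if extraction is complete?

I am heating a compound before measuring it, which can turn some into a form that the measurement overlooks. Indeed, this extraction encourages 6'-OH-BDE 100 to become another OH-pentaBDE. In LC-MS/MS, I would have to add that earlier peak to the parent in both native and labeled channels.

For conversion to lower my result, though, the detector must distinguish the two forms. I am burning the whole extract, and each form delivers five bromine atoms per molecule. Any mixture of them gives the same answer.

Bromine makes up about 69% of the compound's mass, so I expect about 69 µg. I will run the test unchanged and divide the blank-corrected bromine by that figure to obtain the fraction extracted.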